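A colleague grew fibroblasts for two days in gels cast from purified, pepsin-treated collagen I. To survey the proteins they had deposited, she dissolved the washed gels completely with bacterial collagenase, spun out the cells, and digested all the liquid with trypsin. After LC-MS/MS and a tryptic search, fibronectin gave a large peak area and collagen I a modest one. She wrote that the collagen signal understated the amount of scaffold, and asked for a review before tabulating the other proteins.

Start by asking whether this collagen has a large domain that survives collagenase. That decides whether a weak signal is reasonable.

Basement membrane collagen IV has such a domain, called NC1. When a whole collagenase and trypsin digest of retinal vessel membranes is analyzed, collagen IV remains a leading component, probably because NC1 yields strong tryptic peptides. Blaming the enzyme for a faint signal would be premature in that sample.

These gels, however, were cast from pepsin-treated collagen I. Its globular propeptides were removed during maturation, and pepsin trimmed away most of the short nonhelical ends. What remains is almost entirely triple helix, which collagenase cuts into fragments that a tryptic search largely misses. Her reading is therefore correct.

She can tabulate the results as planned. She should exclude cellular proteins, serum contaminants and the added enzymes, list the scaffold collagen separately, and divide each remaining matrix protein's area by their combined area. A sentence in the legend should explain that the collagen I signal does not measure how much gel was present.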